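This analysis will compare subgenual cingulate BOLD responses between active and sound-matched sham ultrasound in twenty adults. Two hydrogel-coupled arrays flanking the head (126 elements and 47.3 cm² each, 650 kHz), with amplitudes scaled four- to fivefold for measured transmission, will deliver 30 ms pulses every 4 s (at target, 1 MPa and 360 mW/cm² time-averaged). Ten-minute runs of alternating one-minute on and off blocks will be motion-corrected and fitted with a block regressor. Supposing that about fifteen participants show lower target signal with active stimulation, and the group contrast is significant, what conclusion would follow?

This result would support the conclusion that active ultrasound lowers subgenual cingulate BOLD signal relative to sham, consistent with reduced local activity during stimulation. We will report the mean contrast and its confidence interval, with the fifteen of twenty participants describing how consistent the direction is. The matched sham accounts for hearing the pulses, and alternating blocks separate the response from slow scanner drift.

Because bone absorbs ultrasound, and scaling amplitude four- to fivefold raises power 16- to 25-fold, we considered whether skull heating could produce the contrast. It would have to change temperature or signal at the target in step with the blocks. However, the duty cycle is only 0.75%, and the energy enters from about 95 cm² of array. Assuming a focal cross-section of a few tenths of a square centimetre, the scaled output averages roughly 2 to 3 W, or a few tens of mW/cm² at the head. That implies skull warming of roughly tenths of a degree per on block, with a minute of cooling after each. Heat diffuses only a few millimetres in a minute, whereas the target lies several centimetres from the bone where the beams enter.

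Skull warming is therefore too small and too distant to explain the effect, and we will interpret a significant negative contrast as ultrasound-induced suppression of the target's BOLD signal.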